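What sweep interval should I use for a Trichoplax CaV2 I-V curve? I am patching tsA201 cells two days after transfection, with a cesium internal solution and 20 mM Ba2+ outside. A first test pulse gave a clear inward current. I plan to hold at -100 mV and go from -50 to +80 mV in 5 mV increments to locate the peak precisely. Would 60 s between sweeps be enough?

Even 60 s will not give you a reliable curve by itself. Trichoplax CaV2 has the unusual property that its Ba2+ current keeps dropping with repeated stimulation despite rests that long. Across your 27 sweeps, the later responses would be understated, probably moving the apparent peak to the left.

What stops it is **50 ms at -200 mV, immediately before each test pulse**. Set your epochs to a short -100 mV baseline, that hyperpolarization, the test voltage (try 200 ms), and a return to -100 mV. Use 30 s intervals initially, reducing them only if amplitudes stay reproducible. Your maximum should fall somewhere around 0 mV.

Verify it by running a train of identical +10 mV steps with the extra epoch on and off. With it on, peak versus pulse number should be flat. In Ca2+, switching it on should change nothing. Check leak as you go, since seals can suffer at -200 mV.

This is an empirical fix with no known mechanism. Any fading that continues with it probably needs a different explanation.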